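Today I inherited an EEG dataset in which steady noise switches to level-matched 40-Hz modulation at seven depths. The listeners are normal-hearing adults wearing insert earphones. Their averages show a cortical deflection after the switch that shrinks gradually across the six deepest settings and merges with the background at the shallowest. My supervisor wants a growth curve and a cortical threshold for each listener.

I'll fit N1–P2 amplitude against depth and take the point where each curve meets that listener's noise floor. With implant users I would hesitate, because their change response usually vanishes below full depth despite continued encoding, and I would need a steady-state response verified by its phase delay. These people hear acoustically, though, and their graded responses give me six usable points reaching down toward threshold. The ordinary fit is appropriate. I'll inspect residuals, bootstrap trials for confidence intervals, and send my supervisor the cortical thresholds.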